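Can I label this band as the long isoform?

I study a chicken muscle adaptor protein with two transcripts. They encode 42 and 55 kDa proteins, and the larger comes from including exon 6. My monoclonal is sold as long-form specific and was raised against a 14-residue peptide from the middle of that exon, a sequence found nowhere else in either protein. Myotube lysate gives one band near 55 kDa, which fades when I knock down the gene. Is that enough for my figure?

Your immunizing peptide sits wholly inside an exon that only one of the two proteins contains, and that settles the isoform question.

An "isoform-specific" label becomes unreliable when another named transcript encodes the same protein, or when another isoform shares some of the immunogen, such as the beginning of a variable tail. In those cases, you would align every protein with the full immunogen and test the partial matches. Your two proteins are distinct, and the short one contains none of the peptide. There is no partial match to investigate.

So yes, use the ordinary reading. Label the band as the long isoform, show the size markers, and include the knockdown lane with its loading control. The size fits, and the knockdown ties the band to your gene. Give the clone name and peptide position in your methods. You do not need to express tagged isoforms for this claim.

The blank space at 42 kDa is expected whether or not your cells make the short form. To measure that one too, use an antibody against a shared region.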